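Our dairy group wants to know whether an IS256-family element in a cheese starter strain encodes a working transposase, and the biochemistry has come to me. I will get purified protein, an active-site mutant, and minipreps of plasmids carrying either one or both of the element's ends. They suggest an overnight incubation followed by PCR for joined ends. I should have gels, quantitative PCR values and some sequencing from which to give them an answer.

If I use only the miniprep and see nothing, I won't know what to tell them. ISCth4, from the same family, can look dead in vitro on supercoiled donor while making junctions on the same plasmid cut open. That is known for ISCth4 with one donor and one cut site. For the starter's enzyme it is a possibility to check, so linear donor goes into my first experiment.

I will split the two-end plasmid three ways. One portion stays supercoiled, one is relaxed with topoisomerase, and one is cut once, well away from the ends, their flanks and the sequence I will amplify. I will purify all three identically, inspect them on a gel and match their concentrations.

For starting conditions I will borrow the ISCth4 recipe of 500 ng of DNA, 500 nM protein and 5 mM magnesium acetate in 100 μl, for 18 hours at 37°C. It may need adjusting for this protein. Each form gets a parallel tube with the mutant, and I will also put the normal protein on linearized one-end plasmid.

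After stopping the reactions, I will linearize the circles so that template shape doesn't skew the comparison. I will amplify 5 μl for 35 cycles with primers facing out through the ends, looking for the sum of the two primer-to-end distances plus a short spacer. Stray bands prove nothing. I will clone the expected band, sequence around two dozen colonies in case most are background, and check the spacers against the flanks. Then I can compare verified junctions by quantitative PCR against the mutant controls.

Enough product from the supercoiled form means I keep it. If only the relaxed and linear forms deliver, either will do, and supercoiling is implicated, though I won't know how it interferes. If only the linear form delivers, opening the circle looks important and I will always cut. If all three fail, I will test the PCR and the protein's integration activity with synthetic junctions before reporting back.

I will prepare all three forms before thawing any protein.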